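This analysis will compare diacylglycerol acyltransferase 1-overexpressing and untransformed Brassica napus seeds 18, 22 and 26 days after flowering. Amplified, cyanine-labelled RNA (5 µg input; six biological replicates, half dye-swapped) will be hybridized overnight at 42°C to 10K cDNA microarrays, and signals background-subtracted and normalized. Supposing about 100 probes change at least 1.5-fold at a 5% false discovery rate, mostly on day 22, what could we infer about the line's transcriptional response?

Amplification and cyanine labelling do not treat all sequences equally, so we should ask whether the procedure could generate these differences. To do so, a bias would have to follow genotype across independent replicates. Both genotypes undergo the same amplification, so its sequence preferences largely cancel in each ratio, while the balanced dye swap cancels probe-specific dye effects. Sporadic hybridization faults mainly add variance, and a general labelling bias would have little reason to favour day 22. Procedural artifacts are therefore an unlikely explanation for the pattern.

We would infer that the overexpressing line has a real but limited transcriptional response, involving roughly 1% of the probes and most evident at day 22 among the stages sampled. Roughly five of the 100 calls may be false, and changes below 1.5-fold would go uncounted. We will group the responsive probes by function and direction to see whether lipid synthesis, carbon supply or other processes predominate, and report the result as a modest, stage-dependent shift in this line's seed transcript abundance.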